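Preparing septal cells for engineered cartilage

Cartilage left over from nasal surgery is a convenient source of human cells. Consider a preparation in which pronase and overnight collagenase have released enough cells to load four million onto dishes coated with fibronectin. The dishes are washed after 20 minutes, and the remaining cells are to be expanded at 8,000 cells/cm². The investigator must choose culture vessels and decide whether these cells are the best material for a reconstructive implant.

Although progenitors are rare, fibronectin binding is common among fresh septal cells. About half may attach, so neither progenitor frequency nor articular experience predicts the space needed.

Multiply viable input by 0.55, allow 35–70% for donor variation, and divide by seeding density. Here, 2.2 million expected cells require 275 cm². The upper estimate of 2.8 million requires 350 cm², so two T175 flasks should be available. Actual yield is the input less the cells washed off, checked by microscopy because handling losses bias it upwards.

Attachment does not establish superior quality. After expansion, attached, unattached and unsorted cells have similar growth and standard stem cell marker positivity. Unsorted digest is a reasonable default, since attached cells have not been shown to produce better matrix.

To test for a benefit, retain all three populations and compare glycosaminoglycan content and staining in three-dimensional culture at the same passage. Assay collagens I and II and three-lineage differentiation too, as reports conflict on collagen expression and on unattached cells' multipotency.

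The evidence base is small and outcomes vary between laboratories. Each investigator should confirm yield and performance across several donors.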